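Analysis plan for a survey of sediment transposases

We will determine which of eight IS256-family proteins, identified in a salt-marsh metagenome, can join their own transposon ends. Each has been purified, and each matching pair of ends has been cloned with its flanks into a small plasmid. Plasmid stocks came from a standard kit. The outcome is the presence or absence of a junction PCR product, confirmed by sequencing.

Junction bands arise when transposase joins one strand of the two ends and outward-facing primers amplify across the link. Supercoiled kit plasmid can suppress this step, even for enzymes that prefer supercoiled integration targets, producing false negatives. We will therefore cut each donor once in its backbone, preserving ends and flanks, before adding protein. Linear donor will provide the primary result, with equal supercoiled donor as a comparison, cut only after stopping. Because evidence for this effect is limited, we will report both forms for every enzyme and score none as negative from supercoiled donor alone.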